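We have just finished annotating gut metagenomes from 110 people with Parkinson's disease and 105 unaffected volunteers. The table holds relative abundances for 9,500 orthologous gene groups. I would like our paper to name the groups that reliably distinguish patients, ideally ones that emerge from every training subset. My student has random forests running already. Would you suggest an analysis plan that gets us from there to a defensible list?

I would build the plan around averaged Gini importance. Unanimous selection punishes any wobble near the cutoff, and substituting SHAP can shrink or erase your list while prediction looks equally good.

Have your student prepare ten train/test divisions and train 20 forests inside each training portion, changing both seed and validation holdout every time. Average the normalized Gini scores and order them from high to low. Locate the knee as the deepest point beneath a line through the two extremes, and carry forward the groups preceding it. Allow five such rounds at most.

Next, tabulate median AUC for each round beside the groups selected ten times, eight or more times, and at least once. Favor the strongest AUC unless very few groups remain. In that case, review earlier rounds, as readily distinguished patients can still be classified after informative groups are lost.

Findings elsewhere are inconsistent, so run SHAP on the same divisions and compare how frequently groups recur. Finally, distrust the list if classification is poor or clearly worse than before selection, and seek independent replication before calling these groups biomarkers.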